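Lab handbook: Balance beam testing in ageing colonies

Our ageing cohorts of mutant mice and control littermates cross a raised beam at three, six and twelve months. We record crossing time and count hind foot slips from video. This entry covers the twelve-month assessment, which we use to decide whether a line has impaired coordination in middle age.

Most people would retest the same mice and take matching scores as normal coordination. However, a few earlier sessions may let impaired mice compensate, even when controls had identical practice.

1. Reserve littermates at weaning, and make the twelve-month beam their first motor test. This is the main safeguard, because their scores contain no earlier practice.
2. Log all motor trials and ages, including other beam widths. Skill may transfer between protocols and persist.
3. If every mouse is experienced, add a difficult new task, such as an irregular ladder. Repeat the usual beam that week, since ageing alone could produce a new deficit.
4. Inspect trials and sexes separately, because pooling can conceal transient differences.
5. Read impairment confined to naive mice or the new task as suggesting compensation, remembering that the new task may simply be harder. Normal scores there support preserved coordination.
6. State previous testing alongside any null result, so that readers can see its ambiguity.

This precaution rests on limited rotarod evidence. To check it for the beam, randomise littermates to practice or none and compare the genotype gaps at one age.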